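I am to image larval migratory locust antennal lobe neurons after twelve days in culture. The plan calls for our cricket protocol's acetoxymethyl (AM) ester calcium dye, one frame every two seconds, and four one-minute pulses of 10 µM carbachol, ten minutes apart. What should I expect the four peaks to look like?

Any prediction assumes that a probe proven in one setting will sit in the right place in another. But cells help decide where their contents go, and a displaced probe can shine while missing the event entirely. I remember an NADPH sensor that works when purified but fails to accumulate in mitochondria despite being addressed to them. A shorter linker gets it in, though nobody knows why.

My probe belongs in the cytosol, and cultured locust neurons quickly clear several common AM dyes from there, both into compartments and into the bath. If ours is among them, I expect small, shrinking peaks on a fading baseline, or nothing usable. I could easily call that desensitisation.

So I won't rely on the cricket recipe. I'll begin with Cal-520 AM, which loads these neurons well, at 8 µM for 90 minutes at 30 °C. Pilot dishes will get 5 µM calcimycin, some early and some late, because this ionophore tests the dye without involving receptors. Only with strong responses at both times will I expect four similar peaks and consider a decline biological.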